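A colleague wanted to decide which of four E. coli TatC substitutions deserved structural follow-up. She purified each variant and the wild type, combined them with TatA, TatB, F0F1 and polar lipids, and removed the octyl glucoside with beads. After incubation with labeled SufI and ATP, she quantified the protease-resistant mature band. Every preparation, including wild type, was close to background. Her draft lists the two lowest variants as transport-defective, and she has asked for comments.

Tat proteoliposomes need the glycolipid MPIase, and purified subunits and commercial lipids do not provide enough. With the wild type inactive, these measurements cannot identify defective variants. She should obtain purified E. coli MPIase and rebuild every sample as follows.

1. Sonicate 13 mg of E. coli polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, containing 1 mM dithiothreitol. Dissolve in 5% octyl glucoside on ice for 15 minutes, then stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
2. Add 1 µM F0F1, 100 µg each of TatB and the relevant TatC, and a fixed TatA amount between 100 and 1,000 µg. Mix at 4°C for at least three hours, discard the beads, and spin for one hour at 170,000 × g.
3. Make the essential addition. Prepare donor liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid, and use one part per four parts proteoliposome phospholipid to reach 5% each. Dioleoylglycerol steadies the proton motive force and prevents spontaneous insertion, but is insufficient alone.
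4. Freeze, thaw and sonicate three times, and extrude through a 0.4 µm filter.
5. Incubate with labeled SufI, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system at 37°C for 45 minutes. Treat with 0.5 mg/mL proteinase K at 25°C for 20 minutes, precipitate with trichloroacetic acid, and run the gel.
6. Divide protected SufI by input, allowing for loading. Count the precursor band too, because these vesicles may not cleave the signal.

Wild-type protection should exceed that of a dioleoylglycerol-only fusion. It should vanish without TatABC or F0F1, with a protonophore, with detergent at digestion, and with twin-lysine SufI. These checks matter because the method rests on one laboratory's work, and even successful transport will be low. Only then should she express each variant relative to wild type and select candidates.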